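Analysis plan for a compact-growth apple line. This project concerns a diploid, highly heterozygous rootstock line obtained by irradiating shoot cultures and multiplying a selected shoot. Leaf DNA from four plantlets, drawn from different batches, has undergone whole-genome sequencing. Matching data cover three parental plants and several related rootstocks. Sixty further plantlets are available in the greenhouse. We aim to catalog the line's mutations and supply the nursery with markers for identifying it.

Large events will be called in each plantlet separately. Shoot cultures can contain several cell lineages, so plantlets may be chimeric or carry different deletions. Requiring agreement could remove the line's most widespread deletion, and merging reads would dilute it.

1. We will define baseline sites as those heterozygous in all three parental plants, initially requiring depth above 10 and more than five reads per allele.

2. For each derived plantlet, we will plot allele fractions at adequately covered baseline sites along every chromosome. Evidence will come from adjacent sites shifting together. We will inspect short runs as well as broad windows.

3. Background will be estimated by comparing parental plants with one another, since disagreement among derived plantlets may be biological.

4. Within candidate regions, we will restore sites removed by SNP-cluster filters and allow incomplete loss. In a diploid with a deletion in a proportion f of cells, the affected allele has expected fraction (1−f)/(2−f). Deletion in half the cells gives 1/3, which a genotype caller may still report as heterozygous.

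5. We will check that normalized depth falls toward 1−f/2 of the parental value, distinguishing deletion from copy-neutral allele loss. Digital PCR will resolve unclear cases.

6. Regions will be labeled shared or sample-specific, and both classes will go forward. Detection in one plantlet will not be interpreted as rarity.

7. Two sites per region will be genotyped in all sixty greenhouse plantlets, using roots, stems and leaves alongside parental controls. Carrier counts will estimate prevalence, while differences between organs will indicate chimerism. This will also show whether the line is mixed at all, which we cannot assume.

8. Nursery point markers will form a separate list, requiring presence in all four plantlets, absence from the parent and related rootstocks, and validation in independent plants.

These analyses will not establish which mutation causes compact growth.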